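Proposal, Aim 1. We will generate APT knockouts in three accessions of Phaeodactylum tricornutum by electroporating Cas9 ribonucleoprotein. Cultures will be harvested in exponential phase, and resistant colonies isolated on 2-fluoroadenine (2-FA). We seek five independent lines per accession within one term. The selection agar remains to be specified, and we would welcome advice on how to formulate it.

Review: The unspecified agar matters because it has two jobs, excluding unedited cells and bringing newly edited ones through. Media are commonly settled using the parent strain and knowledge of the pathway. That can establish the first job while leaving the second unmeasured, so an ingredient that helps the desired cells may be rejected for apparently excellent reasons.

Adenine is such an ingredient here. It visibly harms wild-type cells, the knockouts lack its salvage enzyme, and one might fear that it would shield unedited cells from 2-FA. If you omit it on those grounds, expect fewer lines, with the risk that an accession is wrongly written off as difficult to edit.

In practice, adenine substantially improves knockout recovery and selection remains effective. This is an empirical finding with no established mechanism. Please specify half-salinity L1 agar containing 10 µM 2-FA and 5 µg/ml adenine, with plating after about two days of unselected recovery.

The dose is a working value, and the benefit may vary among your accessions. For each, share the first transformation equally between 2-FA plates with and without adenine. Include guide-free cells on both, which should produce no colonies. Genotype both alleles after restreaking, and judge the agar by confirmed knockouts per cell plated. Unless that comparison says otherwise, keep adenine in all subsequent selection plates.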